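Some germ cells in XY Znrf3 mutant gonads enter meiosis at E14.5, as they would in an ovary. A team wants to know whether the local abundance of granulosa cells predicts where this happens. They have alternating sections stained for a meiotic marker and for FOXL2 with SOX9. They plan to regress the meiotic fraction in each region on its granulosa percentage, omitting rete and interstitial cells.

Start from how the predictor arises. In any region, the FOXL2-positive, SOX9-negative percentage is x = g + s + u, where g represents granulosa cells, s feminised supporting-like cells and u precursors expressing FOXL2.

If s + u were constant, only the intercept would shift. However, supporting-like cells expand greatly in this mutant and apparently extend beyond the rete into the ovarian poles. Thus x exceeds g by an amount that may itself track meiosis, and a convincing slope could belong to the wrong cell type.

To estimate s, co-stain PAX8, FOXL2, SOX9 and NR5A1. Pax8 is lowest in the supporting-like cells with most Foxl2, so define positivity against negative-control background. For each pole, the centre and the mesonephric border, compute c = 100 × FOXL2-positive cells lacking SOX9 and PAX8 / gonadal somatic cells. Fit the regression with c and again with x. Disagreement means the conclusion depends on ambiguous cells.

Agreement remains provisional, since c is unvalidated and no known marker cleanly isolates g. Before crediting granulosa cells, establish their abundance through single-cell RNA sequencing of individual gonads alongside matched XX and XY controls.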